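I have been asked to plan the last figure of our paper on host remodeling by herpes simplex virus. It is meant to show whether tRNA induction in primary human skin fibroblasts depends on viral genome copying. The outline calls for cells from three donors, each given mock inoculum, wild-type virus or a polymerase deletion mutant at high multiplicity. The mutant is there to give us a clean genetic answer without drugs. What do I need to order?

The only nonreplicating virus in this outline is also a very poor producer of viral RNA, at around a twentieth of wild type. In fibroblasts at 12 hours and 10 PFU per cell, polymerase-null HSV-1 fails to induce tRNA, while an equally nonreplicating ICP4 mutant induces about normally. If weak overall expression explains that gap, which is my best bet, our figure would really be testing how much viral RNA the cells contain.

I need an ICP4 arm for each donor, plus a later harvest to catch delays. Every sample gets genome qPCR and separate precursor measurements, since mature tRNA moves much less. I will also spike 500 ng of total RNA with ERCC standards, deplete ribosomal RNA, sequence, and calculate viral mapped reads per million spike-in reads.

Induction with flat genome counts would exclude a strict requirement. Failure of both mutants would settle nothing, as both express less, and I would then try matching viral RNA by dose. I will request the ICP4 mutant and order spike-ins today.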